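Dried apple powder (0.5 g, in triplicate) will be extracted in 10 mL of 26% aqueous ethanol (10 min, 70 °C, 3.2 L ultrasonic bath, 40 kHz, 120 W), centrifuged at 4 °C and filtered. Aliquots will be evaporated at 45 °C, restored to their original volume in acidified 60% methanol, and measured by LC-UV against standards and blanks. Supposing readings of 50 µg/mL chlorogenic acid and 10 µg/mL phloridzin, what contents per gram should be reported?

The usual conversion assumes that the phenolics dissolve and then survive until injection, so I want to know whether apple powder behaves that way. Unlike an inert matrix, apple can retain polyphenol oxidase, especially if freeze-dried, and chlorogenic acid is a good substrate. I wouldn't rely on 26% ethanol alone to stop it. Combined with 70 °C, however, it should inactivate the enzyme quickly. A substantial loss would need something like a long wait after wetting and before heating, which isn't in this plan.

Could the heat and ultrasound themselves destroy the compounds? The bath delivers at most about 38 W per litre, further weakened by the vessel wall, which is mild compared with a probe. Apple's malic acid keeps the extract mildly acidic, where chlorogenic acid is fairly stable, without being nearly acidic enough to hydrolyse phloridzin in ten minutes. My rough expectation is a loss of a few percent at most, with little more during evaporation at 45 °C.

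Apple pectin and fibre also hold liquid in the pellet, but that liquid has essentially the same concentration as the supernatant, so the full 10 mL remains the right volume. Restoring each aliquot to its original volume adds no dilution factor.

I therefore multiply each reading by 10 mL and divide by 0.5 g. I would report 1.0 mg/g chlorogenic acid and 0.20 mg/g phloridzin, per gram of dried powder, as extracted under these conditions.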